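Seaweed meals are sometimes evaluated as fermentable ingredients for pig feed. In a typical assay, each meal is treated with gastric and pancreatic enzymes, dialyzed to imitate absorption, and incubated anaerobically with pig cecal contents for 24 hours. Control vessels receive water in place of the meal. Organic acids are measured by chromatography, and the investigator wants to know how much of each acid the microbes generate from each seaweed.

A final concentration includes whatever was present at the beginning. Acids contained in a meal, or released during digestion, can persist through extensive dialysis. Because the control receives no meal, subtracting its endpoint overstates net production by the whole starting difference. If that difference is large enough, an acid that was consumed will appear to have been made. The essential measurement is therefore each vessel's concentration at time zero.

1. Carry the water control through digestion and dialysis with the meals, and reserve some of every preparation.
2. Withdraw a sample from every vessel directly after inoculation. Centrifuge without delay and freeze the supernatant. Even closely related seaweeds need their own samples.
3. Sample again at roughly 5, 10, 16 and 24 hours, because formate and succinate may accumulate and then disappear.
4. Compare the starting concentration of each acid in meal and control vessels.
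5. Calculate ΔC = C(t) − C(0) for each vessel, followed by ΔC(meal) − ΔC(control). The result describes the balance of production and consumption.
6. Assay the reserved digest, multiply its concentration by its share of the culture volume, and add the contributions of medium and inoculum. The total should agree with the measured start.
7. Report initial concentrations, net effects and uncertainty among replicates. Close replication does not rule out carryover.

When initial samples are missing, step 6 supplies an estimate from stored digest or, less dependably, from a newly prepared batch. Failing that, present endpoints alone, explain that carryover and production cannot be separated, and leave the meals unranked for production.

Simple endpoint subtraction is acceptable once measured starting differences prove negligible beside the effect of interest. The evidence for carryover is narrow, concerning concentrated food powder digests, and its mechanism is unsettled. Its size in seaweed preparations must be found by measurement.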